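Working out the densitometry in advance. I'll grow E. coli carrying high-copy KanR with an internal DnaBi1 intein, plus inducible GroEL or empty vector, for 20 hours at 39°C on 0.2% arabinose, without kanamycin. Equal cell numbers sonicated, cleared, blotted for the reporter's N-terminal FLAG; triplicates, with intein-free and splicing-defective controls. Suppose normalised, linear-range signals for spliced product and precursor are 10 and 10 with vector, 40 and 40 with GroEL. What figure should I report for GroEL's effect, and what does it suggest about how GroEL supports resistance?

The obvious reading is that GroEL gives fourfold more soluble spliced reporter (40/10). Precursor also rises fourfold, so the spliced fraction stays at 50% (10/20 versus 40/80).

Could the FLAG tag mislead me by changing folding or splicing? It is only eight residues long, sits at the terminus rather than at the splice junctions, and is identical in both arms. To create this result, it would have to make the reporter strongly dependent on GroEL, which is much less plausible for a short terminal peptide than for a whole intein interrupting the fold. The tagged intein-free control will also show whether the boost needs the intein.

So the reading holds. I'll report a fourfold increase in soluble spliced KanR per cell, with the spread across triplicates, and no change in spliced fraction. This suggests that GroEL supports resistance by enlarging the soluble reporter pool, probably by helping precursor fold and escape aggregation or degradation, with no sign that it makes splicing itself more efficient.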